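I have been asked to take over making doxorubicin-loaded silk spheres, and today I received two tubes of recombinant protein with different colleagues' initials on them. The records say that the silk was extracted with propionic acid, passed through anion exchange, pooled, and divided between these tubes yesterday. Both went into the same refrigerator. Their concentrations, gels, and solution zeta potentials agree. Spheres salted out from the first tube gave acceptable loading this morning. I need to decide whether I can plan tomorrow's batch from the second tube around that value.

I would hesitate if the tubes had been purified differently. Acid-extracted silk that skips guanidine can assemble into more negative, higher-loading spheres than heat/guanidine silk, even when it looks less negative in solution. These tubes, however, came from one pool and were stored together, so there is no difference in route to investigate. The existing value also comes from finished spheres. I will plan around it, mix one volume of silk with ten of 2 M potassium phosphate at pH 8, and record loading from the supernatant as usual.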